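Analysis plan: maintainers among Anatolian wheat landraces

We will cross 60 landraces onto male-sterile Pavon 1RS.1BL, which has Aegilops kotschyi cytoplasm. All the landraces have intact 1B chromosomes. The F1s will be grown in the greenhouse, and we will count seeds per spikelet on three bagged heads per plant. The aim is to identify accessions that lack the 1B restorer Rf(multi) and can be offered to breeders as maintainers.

F1 counts will supply only a shortlist. With this tester, some wheats give an F1 with almost no seed, yet their first-backcross (BC1) descendants set about 2 seeds per spikelet with the same single copy of 1B. That is ordinary one-copy restoration, roughly two thirds of full set. A screen ending at the F1 could therefore list restorer carriers as restorer-free.

1. Accessions whose F1s show clear restoration will be recorded as restoring this tester and removed from the shortlist.
2. Every sterile or nearly sterile F1 will be pollinated with the maintainer, Pavon 1RS.1BL in normal cytoplasm. This is the essential step, so we will stagger maintainer sowings to ensure a pollen supply. Showing that the F1 genotype is fertile in normal cytoplasm cannot replace it.
3. We will use markers for 1BS and 1RS to select BC1 seedlings with one intact 1B and one 1RS.1BL. About half should qualify. The others lack the landrace's 1BS arm and would pull down the family mean.
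4. Selected plants will grow beside a known single-copy restorer, the sterile tester and a normal-cytoplasm control. We will bag heads before flowering and divide seeds by spikelets for each plant.
5. Families reaching the single-copy level will be recorded as having a 1B that restores in the BC1 background. We will not infer allele strength from this.
6. Families that remain sterile will be backcrossed again, and their landrace parents crossed to a second tester.

Recovery does not transfer dependably between testers. Any recovered accession proposed as a pollen parent will therefore be crossed to the intended female, as will a known restorer. Both F1s will be scored beside the selected BC1 plants in one season. If only the accession's F1 falls short, we will record background-dependent restoration and reject that pairing.

We will advance as candidate maintainers only the landraces whose progeny stay sterile through step 6.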